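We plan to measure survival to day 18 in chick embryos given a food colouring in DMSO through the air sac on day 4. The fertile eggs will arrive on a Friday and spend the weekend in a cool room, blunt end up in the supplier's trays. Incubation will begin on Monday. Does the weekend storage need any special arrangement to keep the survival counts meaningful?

Start from what produces the count. Deaths in a dosed group come from background losses, the compound, and the injection with its handling. Experience shows that the handling share grows when early embryos stay upright after receiving DMSO through the air sac. That requires a dose already in the egg. Over this weekend, nothing has been injected and no blood vessels have formed, so that contribution is zero. Lying flat becomes relevant once incubation starts, and again straight after each egg is sealed. Until Monday, store the eggs blunt end up as planned.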